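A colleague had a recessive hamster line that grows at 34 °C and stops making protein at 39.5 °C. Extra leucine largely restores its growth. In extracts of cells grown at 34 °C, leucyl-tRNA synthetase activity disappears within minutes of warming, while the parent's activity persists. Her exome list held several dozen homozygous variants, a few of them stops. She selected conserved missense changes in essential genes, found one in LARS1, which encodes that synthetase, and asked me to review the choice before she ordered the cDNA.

Lists like hers arise because mutagenesis scatters many passenger changes around the one that matters. That one may make a constantly needed protein fail in the heat. It may also remove a protein that cells need only when hot. While the second explanation remains open, discarding stops and nonessential genes can discard the answer.

Her extracts settle the question. The enzyme is present and active in cool-grown cells, and warming inactivates it outside the cell. Rescue by leucine ties this defect to growth. Cells need the cytoplasmic synthetase at every temperature, so this is a heat-labile essential protein, and her filter suits it. The stops in other genes need no places in the panel.

I told her to order the cDNA as planned. She should introduce wild-type LARS1, the mutant version and empty vector separately, recover the cells at 34 °C, and compare growth and protein synthesis at 39.5 °C in ordinary medium. Expression should be modest and matched, because an excess of a weakened enzyme can also rescue.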